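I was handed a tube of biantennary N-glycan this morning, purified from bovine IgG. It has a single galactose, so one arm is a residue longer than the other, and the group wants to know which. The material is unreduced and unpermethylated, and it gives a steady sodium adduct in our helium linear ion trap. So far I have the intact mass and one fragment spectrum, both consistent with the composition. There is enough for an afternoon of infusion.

Most people would trim the glycan down to the branching mannose, fragment that, and call the linkage from the tallest cross-ring loss, with 90 Da meaning 1→3. That could give me the wrong arm, because a pure 1→6 ion also loses mostly 90 Da if it was made by cleaving off the 3-arm. I need to track how I make the ion.

Ring cleavage happens mainly at the reducing sugar, so I want the branching mannose in that position, carrying only the longer arm. I will remove the core GlcNAc residues to get the C ion, isolate it, remove the shorter arm, and write down "arm last." Then I will fragment the product at 30–40% normalized collision energy and measure the losses of 60, 90 and 120 Da. If all three are weak, the mannose may still be branched. If an isobaric fragment with another linkage comes along, I must disregard the loss it supplies.

By this route, a longer 6-arm should give about 4 : 6±1 : 1±0.5. I will call a longer 3-arm only if the 90 Da loss is at least five times each of the others.

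Next I will return to the intact glycan and remove the shorter arm first and the core last. A longer 6-arm should now give about 5 : 3.5±1 : 1±0.5, so the 90/60 ratio should drop from about 1.5 to 0.7.

If the 90 Da loss exceeds its route's range without reaching fivefold dominance, I will suspect a mixture and try porous graphitic carbon. Two peaks could just be anomers, so I would collect each, wait six hours at room temperature, and reinject. Anomers each regenerate the same pair.

My report cannot exclude a minor isomer, given these tolerances. The ratios are also empirical and thinly tested, so I will run a known standard both ways on our trap first.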